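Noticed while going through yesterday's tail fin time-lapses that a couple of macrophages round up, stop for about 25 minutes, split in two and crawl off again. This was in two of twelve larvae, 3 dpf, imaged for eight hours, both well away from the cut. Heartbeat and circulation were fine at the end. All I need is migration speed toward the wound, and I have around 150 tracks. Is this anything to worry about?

No, that sounds like ordinary mitosis. Macrophages divide in the tissues at 3 dpf, and rounding up, pausing for about 25 minutes and leaving as two motile cells is just how it looks. With good circulation at the end, nothing here suggests imaging damage.

For the speed analysis, end each parent track when the cell rounds up and treat the daughters as new tracks, checking that the tracker hasn't jumped between them. If those cells fall outside the region you analyse around the wound, you can simply leave them out. A couple of tracks among 150 will barely affect the result either way, so apply the same rule to every larva, note it in your methods and carry on.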